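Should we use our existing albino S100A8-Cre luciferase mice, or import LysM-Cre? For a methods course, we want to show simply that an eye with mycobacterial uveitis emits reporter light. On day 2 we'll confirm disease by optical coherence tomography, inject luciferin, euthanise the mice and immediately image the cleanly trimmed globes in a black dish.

Signal fading after death is the obvious worry, but you will be imaging straight away.

A reporter that is also active outside the organ of interest can hide that organ, provided that both contribute to the image. S100A8-Cre mice have glowing skin, which may be why their neutrophil-rich eyes don't reliably stand out in life. For imaging intact animals, you would want LysM-Cre.

Your mice's skin may well glow too, but none of it will be in the dish. Inflamed globes from this line do emit light once excised, and any partial dimming of luciferase by neutrophils won't alter a yes-or-no demonstration. Use the S100A8-Cre mice you already have, and image the globes on day 2 as planned.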